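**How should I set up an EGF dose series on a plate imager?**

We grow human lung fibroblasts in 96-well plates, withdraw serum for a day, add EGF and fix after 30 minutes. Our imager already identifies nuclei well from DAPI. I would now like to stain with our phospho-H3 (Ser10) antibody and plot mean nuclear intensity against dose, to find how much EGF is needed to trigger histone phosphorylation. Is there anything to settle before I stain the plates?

**Best answer**

Add an antibody against H3K9me2S10ph and make it your main readout. In starved fibroblasts, the detectable EGF response occurs on H3 tails that are also dimethylated at lysine 9. Many phospho-Ser10 antibodies cannot bind those tails, whether on a membrane or in a fixed nucleus, so responding cells could give you a flat curve. Bright mitotic nuclei would not rule this out.

First spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose. The new antibody should recognize only the last. Then stain parallel wells with each phospho antibody, block with BSA, and include a total H3 co-stain. Keep exposures within the linear range.

Exclude mitotic cells, which are rich in the dual mark, and check that DNA profiles match across doses. Divide nuclear signal by total H3, then by the mean vehicle ratio, and draw a separate curve for each antibody.

Findings differ between labs, so test this on a pilot plate. Include wells given 5 µM SB747651A for two hours beforehand, since this MSK inhibitor should prevent the rise.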